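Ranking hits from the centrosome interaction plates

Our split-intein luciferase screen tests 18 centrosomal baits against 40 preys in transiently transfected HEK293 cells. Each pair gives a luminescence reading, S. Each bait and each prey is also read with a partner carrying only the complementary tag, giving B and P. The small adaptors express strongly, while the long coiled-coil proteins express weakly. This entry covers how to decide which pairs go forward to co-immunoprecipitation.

1. Plate dozens of presumed non-interacting pairs alongside candidates, known binders and tag-only controls. These reveal how background grows with expression, so cover the candidates' full range of B × P. Include unrelated partners, because reshuffled centrosomal proteins may really bind.
2. Fit log S = α + β·log(B × P) to those negatives alone, using base-ten logarithms. Including candidates could pull the line toward real signal.
3. Rank by log S − α − β·log(B × P), the height above expected background. Simply dividing S by B × P assumes β is one. Background can rise much more slowly, in which case division buries abundant binders and promotes scarce non-binders.
4. Advance pairs above the negatives' 95th percentile, which gives roughly 95% specificity. Flag any outside the calibrated range, since their background is extrapolated.
5. Confirm that negatives withheld from fitting give a level band of scores across log(B × P). The fitted ones have zero slope by construction, and this correction has had limited testing.
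6. Record low scorers as undetected, because real binders may need another tag orientation.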